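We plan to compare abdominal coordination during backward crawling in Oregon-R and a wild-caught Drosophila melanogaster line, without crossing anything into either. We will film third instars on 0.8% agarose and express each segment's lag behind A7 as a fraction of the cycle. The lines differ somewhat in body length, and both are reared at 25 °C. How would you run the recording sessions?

Body length might look like the obstacle, but lags measured per segment and per cycle need no correction for distance.

The harder part is that you need a steady rhythm from an occasional manoeuvre. Phase is defined against a repeating cycle, and an action that ends after one or two repeats barely has a period. Your larvae will spend less than 1% of their time going backward and will seldom manage a third wave. Simply filming them would give estimates so sparse that a real difference between lines could go unnoticed. Prodding offers only a fleeting stimulus.

Instead, tie a single filament of dental floss around the thorax and keep it on throughout filming. For reasons that remain unknown, this induces bouts of 3–10 backward waves. Their abdominal phase lags are not detectably different from those of isolated nervous systems, although the evidence is slim.

Practise on both lines, since the best knot and tightness aren't established. Rinse and blot the larva, pass an overhand loop over its head, and close it ahead of the first abdominal denticle band until it dents the body without cutting. Trim the ends, put the larva on the agarose and invert the dish. After 30 seconds, record for 1–2 minutes at 30 frames per second. Backward waves are often lopsided, so retain only straight bouts of at least three, and report them as constriction-induced.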